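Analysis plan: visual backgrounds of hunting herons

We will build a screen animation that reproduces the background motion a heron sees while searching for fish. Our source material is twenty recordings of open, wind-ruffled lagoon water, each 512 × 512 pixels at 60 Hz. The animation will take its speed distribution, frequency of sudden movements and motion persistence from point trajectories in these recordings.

Any tracking errors would become sudden movements in the animation. Default Kanade-Lucas-Tomasi settings can produce false leaps on water, probably between similar ripples, exaggerating variance and kurtosis while weakening persistence. We will therefore use a 129 × 129 window to span many ripples and one pyramid level to restrict the search. We will allow 8 pixels of forward-backward error, because strict limits can eliminate most trajectories. As support for these settings is only qualitative, we will inspect overlaid tracks for leaps before fitting the animation's parameters.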